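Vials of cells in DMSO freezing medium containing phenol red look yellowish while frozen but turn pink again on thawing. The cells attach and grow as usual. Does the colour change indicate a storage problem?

No, this is a normal effect of freezing, and the return to pink with good attachment and growth means you can keep using the vials.

As ice forms, salts, DMSO and phenol red become concentrated in the small amount of remaining liquid. Buffer equilibria shift with cooling, and some buffer salts can crystallize, which can lower the pH and turn the indicator yellow. Thawing reverses these changes. The shade depends on the medium, serum content and cooling history, so batches can look different and recover equally well.

Frozen colour is therefore a poor guide to storage quality, and a vial damaged by warming can look just like a good one. Temperature records and recovery tell you much more. I would only investigate if you saw one of the following:

1. Viability or attachment falls across successive thaws of the same batch. Check the temperature log, nitrogen level and time that racks spend outside the tank, and keep long-term stocks below about −135°C.
2. The medium stays yellow after thawing, unlike its sister vials, or the culture turns cloudy. Look for microbes under the microscope, discard it if contaminated, and thaw another vial.
3. A vial is cracked or its cap is loose. Use another if you can, because sterility is uncertain.

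There is no need to change the freezing medium, add buffer or replace the stocks. Carry on thawing quickly at 37°C until only a sliver of ice remains, then dilute out the DMSO promptly. A line in the protocol saying that frozen vials may look yellow will save a new colleague from throwing good cells away.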